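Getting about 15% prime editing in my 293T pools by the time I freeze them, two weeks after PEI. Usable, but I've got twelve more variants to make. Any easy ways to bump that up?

The easiest gain is usually to enrich for transfected cells. The cells that take up the most PEI and plasmid edit best but probably also lag or die, so an unselected pool can lose much of its editing after day 3, even with a harmless edit. Your 15% at two weeks may therefore understate how well the editing works. I'd try these in order.

1. Add a short selection. Include a puromycin resistance plasmid at about 10% of the DNA, then apply 1 to 2 µg/mL from 24 hours for two to three days, until an untransfected well is dead. Sorting GFP-positive cells at 48 to 72 hours works too. Avoid G418, since 293T is already resistant.

2. Swap PEI for a low-toxicity transfection reagent. This can leave more edited cells by freezing time, though some decline may remain.

3. Upgrade the components if you haven't already. Use PEmax with epegRNAs, or PE7 if you want to keep ordinary pegRNAs. About 3:1 editor to pegRNA plasmid by mass is a good start.

4. Add a nicking guide at about a third of the pegRNA amount. Choose PE3b where possible, because it recognizes the edited sequence and makes few indels. Otherwise, nick the opposite strand 40 to 90 bases away and check indels.

5. Try three pegRNAs per variant, ranked with PRIDICT or DeepPrime, since design can change efficiency severalfold. Keep the edit close to the nick and, where harmless, add a silent PAM change.

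6. Transfect again five to seven days later for stubborn variants. This costs a week but needs no cloning.

Check delivery too. Cells at 60 to 80% confluence with about 3 µg PEI per µg DNA should give at least 70% GFP-positive cells. I'd leave dominant negative MLH1 until last, as 293T is already partly deficient in mismatch repair.

Before making all twelve, run your existing variant in one plate with your current method, selection, a nicking guide, both additions, and the gentler reagent. Genotype on days 3 and 10, choose by the later reading, and freeze the best pool as soon as it recovers. If a variant stays low, check whether a base editor can make it cleanly, or pick clones.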